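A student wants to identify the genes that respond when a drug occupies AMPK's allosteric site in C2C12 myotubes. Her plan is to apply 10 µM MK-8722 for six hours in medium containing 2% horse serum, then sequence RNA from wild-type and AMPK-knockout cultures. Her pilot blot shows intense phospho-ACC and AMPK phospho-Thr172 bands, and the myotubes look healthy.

**1. Would a gene that responds only in wild-type cultures be a target of allosteric activation?**

It might not be. Around 10 µM, MK-8722 can suppress respiration, raising AMP and switching AMPK on by a second route. Deleting the kinase removes both routes, so her comparison could credit the allosteric site with the effects of energy stress. The intense Thr172 band is a warning. Healthy appearance offers little comfort, since cells can survive with impaired mitochondria.

**2. How should she select her concentration?**

She should find the smallest dose that strongly phosphorylates AMPK's substrates with Thr172 still close to vehicle. To do so, she treats myotubes with about 0.1 to 10 µM for six hours in her horse serum medium, includes phenformin to show what stress looks like, and probes for phospho-ACC, phospho-raptor and phospho-Thr172. Above roughly 1 µM, she can expect more Thr172 signal but little extra ACC signal. Purified-enzyme EC50 values are no substitute, as they can vary a hundredfold or more between assays.

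If titration is impossible, she should use about 1 µM. A 10 mM stock diluted tenfold in DMSO and then 1:1,000 in medium gives this dose with 0.1% DMSO. She should not multiply it by ten on a guess about serum binding.

**3. How can she confirm that the selected dose acts directly?**

Thr172 alone cannot decide, because the bound drug can also shield that site from phosphatases. She can compare cells expressing wild-type γ1 with cells expressing AMP-insensitive γ1 R299G, where direct responses should survive and AMP-driven ones weaken. Alternatively, she can measure oxygen consumption or energy charge, (ATP + 0.5 × ADP)/(ATP + ADP + AMP), remembering that AMPK may cushion a small ATP loss. She should check at six hours, because the suggested window rests on brief treatments of a few cell types and has not been established for transcription.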